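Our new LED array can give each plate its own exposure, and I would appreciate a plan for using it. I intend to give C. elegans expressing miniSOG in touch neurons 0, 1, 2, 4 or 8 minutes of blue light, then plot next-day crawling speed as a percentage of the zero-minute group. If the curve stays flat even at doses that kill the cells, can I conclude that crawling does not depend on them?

Every point on your curve comes from carriers, including the one defining 100%. Worms expressing miniSOG in touch neurons can crawl poorly without light, so a flat curve could mean impairment at every dose. Labs differ on this, and the evidence is a single strain, so check yours. Plot absolute speeds for undisturbed hermaphrodites on food, adding transgene-free siblings at each dose and unlit wild type. Trust a flat curve that sits level with both. If your zero-minute carriers are slower than either, use another line or silence the neurons acutely.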